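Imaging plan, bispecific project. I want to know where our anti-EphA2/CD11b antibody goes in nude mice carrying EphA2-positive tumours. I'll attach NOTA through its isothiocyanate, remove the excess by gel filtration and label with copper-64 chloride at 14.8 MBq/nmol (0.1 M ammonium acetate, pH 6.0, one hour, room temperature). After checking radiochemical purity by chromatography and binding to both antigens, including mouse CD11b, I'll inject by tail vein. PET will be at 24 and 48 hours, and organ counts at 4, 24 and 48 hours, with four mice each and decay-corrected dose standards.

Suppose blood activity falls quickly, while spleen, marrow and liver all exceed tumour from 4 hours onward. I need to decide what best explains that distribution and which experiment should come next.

I first wonder whether I am following antibody or escaped copper. To dominate by 4 hours, most of the label would have to come off almost immediately, whereas copper-NOTA and its thiourea linkage generally hold well over a day or two. Free copper would favour liver and gut, and a detached chelate would leave through the kidneys. Neither explains strong spleen and marrow uptake, though some late liver signal could be released copper.

Next I compare the dose with the available antigen. At 14.8 MBq/nmol, a counting dose of roughly 0.5 MBq is about 35 pmol, and a PET dose of 5 MBq is about 340 pmol. A mouse has roughly one or two hundred million myeloid cells, and at roughly 100,000 or more CD11b molecules each, that gives tens of picomoles of surface sites, perhaps over a hundred with recycling and tumour-driven expansion. This pool could capture much of a small dose and a meaningful share of a larger one. Blood, spleen and marrow cells are accessible within minutes, while tumour penetration takes many hours. Nude mice retain all these cells.

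Aggregates or colloidal copper could also reach these three organs, and thin-layer chromatography can miss aggregates. They would have to make up much of the preparation, which is unlikely after mild labelling with retained binding, and a size-exclusion radiotrace would check it.

My best explanation is a CD11b sink in myeloid tissues, with ordinary antibody clearance adding to the liver signal. Next I would hold the radioactivity constant and co-inject unlabelled anti-CD11b in steps, roughly 0.3, 1 and 3 nmol, against an isotype control, counting at 4 and 24 hours. I expect spleen and marrow to fall, blood activity to persist, and EphA2-driven tumour uptake probably to rise. I would also match antibody mass between the PET and counting groups, since those doses may saturate the sink differently.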